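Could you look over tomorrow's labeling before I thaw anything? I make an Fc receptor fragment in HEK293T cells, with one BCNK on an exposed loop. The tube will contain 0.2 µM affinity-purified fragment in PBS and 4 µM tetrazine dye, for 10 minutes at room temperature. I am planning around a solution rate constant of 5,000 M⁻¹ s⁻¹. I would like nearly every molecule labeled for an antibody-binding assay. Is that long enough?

Yes, your schedule should be ample. I would hesitate if you were staining living cells, where the reaction can slow after a minute or two with most sites still empty. Reports on that are mixed, so check against a brightness-calibrated reference if you ever move to cells. Your fragment is purified and in PBS, which makes the standard calculation appropriate.

1. Treat the dye concentration as constant, since you have a twentyfold excess.
2. Use labeled fraction = 1 − exp(−k[dye]t). Your reaction rate is 5,000 × 4 × 10⁻⁶ = 0.02 per second, giving a half-time of about 35 seconds. After 600 seconds, the predicted conversion of reactive sites exceeds 99%.
3. Mix and incubate as planned, protected from light.
4. Remove unreacted dye by desalting or size exclusion.
5. Concentrate enough material for the usual absorbance check, correcting the 280 nm reading for the dye's contribution. You are looking for about one dye per fragment.

Then go straight to your binding assay. You need neither an eGFP fusion nor a correction factor borrowed from cell staining.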